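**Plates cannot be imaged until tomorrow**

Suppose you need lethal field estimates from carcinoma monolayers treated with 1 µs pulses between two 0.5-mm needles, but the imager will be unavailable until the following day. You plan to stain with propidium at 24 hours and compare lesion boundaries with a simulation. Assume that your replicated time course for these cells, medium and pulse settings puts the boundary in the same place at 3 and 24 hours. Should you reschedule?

**When delay matters:** Stained lesions reach full size within 2–4 hours. In some setups they subsequently get smaller, and a late measurement then yields a higher apparent threshold. In others they remain as they were. Because this differs across laboratories, each should compare early and late wells under its own conditions.

**Assessment:** Your time course is that comparison. The boundary does not move, so either time gives the same threshold. The electrodes can stay too. Heavy gassing at a thin cathode comes with lethal unipolar trains at pulse lengths of 100 µs and above, whereas identical needles suit bubble-free pulses as brief as yours.

**Action:** Keep the cells, medium and settings that the time course covers, and include untreated wells. Add 75 µM propidium at 24 hours. Find the distance from either needle's center to the boundary, at 90 degrees to the line connecting the needles. Multiply the field at that position in a 1 V simulation by the treatment voltage. Run the experiment as scheduled and image tomorrow.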